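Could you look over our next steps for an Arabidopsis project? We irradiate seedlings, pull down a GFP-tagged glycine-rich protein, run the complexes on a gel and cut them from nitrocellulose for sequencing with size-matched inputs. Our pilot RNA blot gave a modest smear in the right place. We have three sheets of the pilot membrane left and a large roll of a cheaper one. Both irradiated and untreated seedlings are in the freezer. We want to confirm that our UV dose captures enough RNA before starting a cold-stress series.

Use those untreated seedlings and the remaining sheets now. The transfer enriches for crosslinked RNA, but some non-crosslinked RNA also stays on nitrocellulose, in amounts that depend on the product. It typically contributes somewhat less than a tenth of the signal and sometimes a fifth or more. A smear alone therefore cannot validate your dose, and a brighter smear on the new roll could simply mean more retention.

1. Immunoprecipitate from equal masses of irradiated and untreated seedlings. Ligate biotinylated cytidine in place of the RNA adapter.
2. Divide both samples in two, run them as neighbouring pairs, and transfer one pair to each product. Detect by chemiluminescence.
3. At a shared, unsaturated exposure, measure the area you intend to cut and subtract local background.
4. For each product, calculate R = irradiated signal / untreated signal. About 1/R of the smear is independent of UV.
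5. Look further if R is below about five, which is a rule of thumb. If the untreated lane fades on the other product, suspect the membrane. If both lanes are faint, work on crosslinking or recovery.
6. Search input libraries for foreign sequences as a separate check. Membranes can bring RNA of their own, and the one with less may retain more of yours.
7. Before discarding either product, prepare replicate libraries on both. Compare peak fold-enrichment over size-matched input, recovery of significant peaks, and enrichment of repetitive and abundant families, including chloroplast ribosomal RNA.

Visible background generally has little effect on enrichment profiles. If libraries from different membranes agree about as well as replicates from one, the cheaper roll is unlikely to distort your map. The rough sizes above rest on few products and may differ in plants, so rely on your own paired lanes. Then use one product throughout the cold series.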